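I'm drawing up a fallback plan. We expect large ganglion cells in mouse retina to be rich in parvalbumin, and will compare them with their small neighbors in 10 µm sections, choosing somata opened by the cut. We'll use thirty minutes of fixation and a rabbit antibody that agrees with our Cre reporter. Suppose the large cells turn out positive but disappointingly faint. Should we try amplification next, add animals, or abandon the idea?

Most people would blame poor penetration into big cells, but yours will be cut open and directly exposed to the antibody.

What strikes me is that all three options rely on the same reagent's account of two different cell types. A weak signal can mean that there is little target, or that the target is poorly recognized in that setting. Amplifying or repeating the measurement carries any unequal recognition along with it.

That ambiguity is real in your tissue. Large ganglion cells that stain faintly with one rabbit parvalbumin antibody can stain strongly with a chicken antibody, although both pick out the reporter's cells. Calcium binding, partner proteins or fixation might hide an epitope, but the cause hasn't been established, and neither has which antibody tells the truth. You could abandon a correct idea on the strength of that faintness.

Your next step should be an independent antibody, and you would need it even if the large cells came out bright, because labeling the right cells doesn't guarantee the right relative levels. Choose another host and, if possible, another epitope. Titrate both antibodies and apply them together to sections from several mice, with single-antibody controls and a dye swap. Then compare large and small cells in each channel, using outlines from an unrelated marker.

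If both make the large cells dimmer by a similar margin, you have reasonable evidence against your idea. If they conflict, resist choosing the brighter one or averaging them. Go to mass spectrometry of sorted cells or an endogenous tag, and meanwhile report the staining by reagent, stating that it may reflect detection rather than abundance.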